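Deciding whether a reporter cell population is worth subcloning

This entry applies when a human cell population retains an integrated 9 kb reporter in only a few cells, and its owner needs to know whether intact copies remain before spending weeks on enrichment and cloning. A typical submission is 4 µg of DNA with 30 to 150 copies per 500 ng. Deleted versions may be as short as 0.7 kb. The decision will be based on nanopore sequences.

A hasty assessment would declare that short copies must swamp intact ones, then lose scarce intact molecules in an unnecessary size separation. That prediction compounds guessed efficiencies over 40 cycles and ignores the effect of restarting the PCR. Steps 3 and 4 matter most.

1. **Copy the targets before tagging.** Give 500 ng six cycles in 50 µl with LongAmp Taq and outer primers, followed by 1.0× beads. Fewer cycles are unreliable at this input. Prepare about six reactions, since only around one copy in eight is recovered.
2. **Label both ends.** Use two cycles with nested primers carrying unique molecular identifiers (UMIs) and universal tails. Purify with 0.9× beads in buffer favoring fragments above 1.5–2 kb, which may help long products.
3. **Run only ten cycles.** Use all the tagged material and universal primers. Allow ten minutes at 65°C so that long strands can finish.
4. **Purify and restart until four rounds are done.** Each time, use 1.0× beads, elute in 30 µl and put 10 µl into fresh mix. This can supply a library while retaining the whole size range, probably by renewing reagents and clearing primer artifacts.
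5. **Look for a broad band pattern.** Staining reports mass, so convert for ligation with fmol ≈ 1,515 × ng / mean length in bp.
6. **Sequence and group by UMI pair.** Keep the shortest targets, remove chimeric pairings, and aim for about 15 reads per group for an accurate consensus.
7. **Merge similar lengths above 99.5% identity.** One original receives several UMIs, so only its appearance in separate reactions shows multiple copies. Nearly identical variants remain unresolved.
8. **Check against a small limiting-dilution set.** Validation of this schedule is thin. Fractionate if the comparison shows that long products are missing.
9. **Recommend subcloning if intact sequences recur.** Treat their frequency as approximate and their absence cautiously, because both methods can miss long or primer-mismatched copies.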